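Every calibration absorbs something about the subjects used to make it, and attributes that to whatever comes next. Dual-energy CT, for instance, distinguishes materials by the ratio of their X-ray absorption at two energies. Software adjusts this ratio for body size as though everything were iodine. Calcium's ratio shifts less, so the adjustment goes too far, and quieter images do not remove the bias.

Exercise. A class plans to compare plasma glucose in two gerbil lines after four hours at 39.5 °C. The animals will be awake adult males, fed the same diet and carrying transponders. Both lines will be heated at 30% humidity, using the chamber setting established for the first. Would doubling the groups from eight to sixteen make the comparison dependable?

Solution. One group supplies the calibration, while both are assumed to obey it. Any resulting error is systematic, so replication only measures it more precisely. The first line corresponds to iodine, the second to calcium, and the difference between body and air temperature to the size correction. If that difference is larger in the second line, those animals will overheat, and if smaller they will fall short. Either could create a glucose difference wrongly attributed to metabolism.

For gerbils this remains something to check. In mice, the required setting can differ by about 5 °C: C58/J hold 39.5 °C at 33.5 °C and exceed 40 °C at the 38.5 °C used for C57BL/6J, despite being cooler at rest.

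Before choosing group sizes, agree stopping temperatures with a veterinarian and pilot two or three of the second line, starting several degrees below the established setting. Read every five minutes, and add 0.5–1 °C only after a plateau below target. Begin the comparison when each line has a setting that keeps every animal within 39–40 °C throughout.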